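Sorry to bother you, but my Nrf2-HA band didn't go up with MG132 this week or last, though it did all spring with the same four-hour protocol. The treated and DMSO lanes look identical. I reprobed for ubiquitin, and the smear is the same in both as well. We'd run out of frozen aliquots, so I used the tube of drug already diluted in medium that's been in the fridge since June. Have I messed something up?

The MG132 in that tube has almost certainly gone off, which is an easy mistake and easily fixed. It doesn't keep well in medium, and the unchanged ubiquitin smear shows that the proteasome wasn't inhibited. There's no reason to doubt your construct or your spring results.

For the next run:

- Discard the tube and dissolve new powder at 10 mM in anhydrous DMSO.
- Freeze single-use aliquots, at -20 °C for about a month or -80 °C for longer.
- Dilute into warm medium just before use, and treat for four hours at your usual dose (typically 10 µM) alongside matched DMSO.
- Probe for both HA and ubiquitin. Both should rise again.

If you're waiting on an order, borrow an aliquot from a neighboring lab, or use 100 nM bortezomib for the same four hours.

Should the smear stay flat with fresh drug, check the dilution and try bortezomib alongside it. If the smear rises but Nrf2-HA doesn't, thaw an earlier passage and, if you transfect, use less plasmid, since excess Nrf2 can outstrip KEAP1 and be stable already.

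Mark these two experiments as having inactive drug in your notebook, and repeat anything else that used that tube.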